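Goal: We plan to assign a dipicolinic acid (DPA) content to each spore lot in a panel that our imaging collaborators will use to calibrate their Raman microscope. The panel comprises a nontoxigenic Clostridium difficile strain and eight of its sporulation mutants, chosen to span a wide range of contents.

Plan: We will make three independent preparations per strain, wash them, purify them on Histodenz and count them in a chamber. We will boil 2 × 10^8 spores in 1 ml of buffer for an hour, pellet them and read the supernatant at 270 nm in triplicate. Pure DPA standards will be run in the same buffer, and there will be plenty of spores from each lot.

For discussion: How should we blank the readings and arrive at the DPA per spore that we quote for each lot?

An hour of boiling releases more than DPA. Nucleotides, nucleic acid fragments and protein also absorb at 270 nm, and we would count them all as DPA if we blanked against buffer alone. That might be a modest error for the parent strain, but it could be most of the reading for a mutant with little DPA. Our collaborators will measure bands characteristic of DPA, so inflated low values would distort their calibration.

Histodenz adds another risk. Its iodinated aromatic ring absorbs strongly in the ultraviolet, with a tail reaching 270 nm, and we use it at concentrations thousands of times higher than the DPA we expect. Washing should remove most of it, but mutants with altered coats may retain different amounts. Triplicate readings and independent preparations would simply reproduce such a bias.

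We could blank each lot against its own unboiled supernatant, but that misses everything released by heat and subtracts any real DPA leaking from fragile spores. A mutant lacking DPA would be no better as a common blank, since we cannot assume that nine strains release the same background. Scattering worries us less because we pellet the spores, and scarcity is no constraint because we have plenty of each lot. We are fairly sure that no simple blank will make the direct reading reliable across this panel, although we cannot yet say how large the error is.

We should keep the boiling step and the 270 nm detection, but pass the supernatants through reversed phase HPLC with an acidic mobile phase and integrate only the DPA peak. The acid also frees DPA from calcium, so samples and pure standards are measured in the same form. Buffer taken through the procedure is then an adequate blank. We multiply the concentration by the extract volume, divide by the counted spores, and quote each lot in femtomoles per spore with an uncertainty that includes counting. The three preparations keep their own values, and any lot below the quantification limit gets an upper bound.

Two precautions are worthwhile. We should run Histodenz alone to confirm that it separates from DPA, and extract one boiled pellet per strain again by autoclaving to check that the first release was complete.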